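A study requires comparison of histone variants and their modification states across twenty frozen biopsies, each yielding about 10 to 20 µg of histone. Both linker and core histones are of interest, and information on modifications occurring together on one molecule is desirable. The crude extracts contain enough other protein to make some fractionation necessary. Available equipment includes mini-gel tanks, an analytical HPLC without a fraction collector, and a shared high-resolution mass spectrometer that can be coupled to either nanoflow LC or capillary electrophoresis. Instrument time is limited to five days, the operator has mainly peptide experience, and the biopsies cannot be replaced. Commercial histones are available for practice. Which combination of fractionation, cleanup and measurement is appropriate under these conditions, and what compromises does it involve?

I would use mini-gel fractionation with passive elution, spin-filter cleanup and intact-protein nanoLC-MS/MS. This preserves co-occurring modifications, needs no fraction collector and builds on the operator's experience.

Load half of each extract and cut the unfixed gel from about 10 to 40 kDa, since H1 migrates high. Crush and elute in 100 mM ammonium bicarbonate with 0.1% SDS. Wash on 3 to 10 kDa filters with fresh 8 M urea at room temperature, then bicarbonate and water. This is slower than precipitation but avoids pellet losses. The quicker alternative is 25% trichloroacetic acid, which retains H1, though it can under-recover H4 and needs testing at these small loads. Use cold acetone only to wash that pellet, since adding it to the basic eluate can lose H1 and create +98 Da adducts that mimic proteoforms.

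Inject about 0.5 µg onto C4 with a shallow 90-minute gradient, using ETD or EThcD if available. Allow one day for setup, three for randomized samples, blanks and pooled controls, and one for repeats. Beforehand, practice with 5 µg of commercial histones in spare lysate, comparing H1 and core recovery from both cleanups on a gel.

Expect relative abundances of variants and major modification states, but incomplete resolution of positional isomers, especially for H3, and some gel-induced oxidation. Keep the remaining extract for propionylation and peptide analysis to confirm sites.

Capillary electrophoresis uses less sample and separates acetylation states well, but I would choose it only with an experienced operator. If gel recovery is poor, collect HPLC fractions by hand, which avoids SDS but takes more labor.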